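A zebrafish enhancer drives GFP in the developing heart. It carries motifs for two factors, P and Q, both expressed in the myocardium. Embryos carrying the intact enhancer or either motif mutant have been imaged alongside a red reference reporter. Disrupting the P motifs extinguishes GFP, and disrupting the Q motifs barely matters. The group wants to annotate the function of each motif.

Fluorescence reflects the net action of everything bound to an enhancer, so a mutation reveals only what a site contributes while the others are present.

Take a toy model in which other inputs supply activity E. Q reduces this by a fraction r, unless P blocks it. Then:

- The intact enhancer gives E.
- The Q mutant gives E.
- The P mutant gives E(1 − r).
- The double mutant gives E.

With r near one, the first three values are E, E and zero. An essential activator beside a useless motif gives exactly those values too. Only the fourth separates the models, because that activator's loss would leave the double dark.

Therefore, build the double before annotating either motif, and measure all four in one batch relative to the red reference. Compute D1 = Q mutant − intact and D2 = double − P mutant. Blocked repression predicts D1 near zero and D2 near rE. A slightly negative D1 is compatible with it in practice. If both are positive, Q behaves as a conventional repressor. If nothing returns, P may activate or may block some other repressor.

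Rescue establishes neither the mechanism nor the proteins' identities, and P could activate as well.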